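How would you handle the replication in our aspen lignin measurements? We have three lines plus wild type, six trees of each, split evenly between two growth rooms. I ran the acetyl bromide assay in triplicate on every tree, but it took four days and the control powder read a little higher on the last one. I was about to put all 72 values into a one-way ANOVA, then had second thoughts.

Average the triplicates and analyse 24 values, one per tree. The triplicates only measure assay precision, so treating all 72 as independent would make your p values too small.

Fit a linear model with genotype and room as fixed effects, then compare each line with wild type using Dunnett's test. Check whether the differences look similar in both rooms, though three trees per combination will only reveal a large interaction. Plot the individual trees and report differences with 95% confidence intervals, stating that n is six.

Next, tabulate which trees you assayed on each day. If genotypes were spread across days, add day as another blocking factor. If a tree's triplicates fell on different days, keep the individual readings and use a mixed model with tree as a random effect. I wouldn't automatically divide by the control, since that adds its noise to every result, and its rise may be within normal scatter.

The awkward case is one genotype per day, because the model can't then separate genotype from day. In that case, rerun two or three trees of each genotype together to link the batches. Better still, repeat all 24 in three batches, each containing one tree per genotype from each room, plus reagent blanks and the control powder in triplicate.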